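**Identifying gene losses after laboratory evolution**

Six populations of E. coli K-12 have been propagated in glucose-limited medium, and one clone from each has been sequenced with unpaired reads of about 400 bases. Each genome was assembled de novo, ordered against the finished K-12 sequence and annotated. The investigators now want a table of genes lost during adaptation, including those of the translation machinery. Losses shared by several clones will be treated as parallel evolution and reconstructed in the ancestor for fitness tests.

Classify tRNA genes in rRNA operons and long repetitive tandem arrays as unresolved before scoring any losses. A simple comparison with the reference would report roughly 40 missing tRNAs per clone, although the cells almost certainly retain them.

Reads cannot resolve repeats longer than themselves, so contigs end at these loci. Short leftover contigs may then be rejected during ordering because they carry too few collinear genes. An array usually disappears as a unit, without leaving one copy of each gene. Because every clone has the same repeats, the same genes disappear each time, convincingly imitating parallel evolution.

1. Annotate the reference and the drafts with one predictor, and record whether unplaced contigs are included.
2. List every reference tRNA in an rRNA operon or in a repetitive array about a read long or longer.
3. Subtract the entire list from the reference total to estimate what a sound draft should contain. A few listed genes will survive. For K-12, anticipate about 46 of the 86 genes.
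4. Align each draft to the reference, and refine the list according to where contigs break.
5. Process several trusted assemblies in the same way, ideally including the ancestor, and use their median as the baseline. The provisional range of 39–53 has not been validated, and another assembler or paired reads would require recalibration.
6. Leave absences at shared repeat breaks out of the loss table. Follow up isolated tRNAs missing from unique sequence, and look for reads crossing the proposed deletion junction.
7. If an unresolved locus matters, sequence across it with longer reads before constructing a mutant.

Neither a normal genome length nor a normal number of coding genes shows that the tRNAs were recovered. Raising the coverage will also leave these gaps in place, since the additional reads are just as short.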